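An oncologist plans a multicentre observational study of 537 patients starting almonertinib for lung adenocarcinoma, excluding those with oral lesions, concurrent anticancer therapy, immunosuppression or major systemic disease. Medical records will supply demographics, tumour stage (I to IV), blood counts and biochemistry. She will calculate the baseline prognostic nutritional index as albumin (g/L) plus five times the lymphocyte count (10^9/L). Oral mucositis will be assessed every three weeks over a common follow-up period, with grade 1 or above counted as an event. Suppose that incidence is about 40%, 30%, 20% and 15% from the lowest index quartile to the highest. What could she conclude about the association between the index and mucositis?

Each quartile holds about 134 patients, so the figures imply roughly 54, 40, 27 and 20 events. Risk in the lowest quartile is about 2.7 times that in the highest, with a rough 95% interval of 1.7 to 4.2. If this gradient proved misleading despite the exclusions and regular examinations, the likeliest fault would be that the quartiles differed in other ways at baseline.

Older patients and those with advanced disease or poorer liver function tend to have lower albumin or lymphocyte counts, and might also develop mucositis more readily. However, a factor that doubled the risk and was present in 70% of the lowest quartile but 30% of the highest would produce a ratio of only about 1.3. Several such factors would have to act together to explain 2.7, which is unlikely once major systemic disease, immunosuppression and concurrent therapy are excluded. Age, stage and biochemistry are also recorded, and about 140 events can support adjustment for them. Some attenuation is more likely than disappearance.

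The other step that could fail unnoticed is detection, since mild lesions can heal between visits. With a common schedule and follow-up period, this should mainly lower the observed incidence in every quartile. To create the gradient, cases would have to be detected nearly three times as readily in low-index patients, and nothing in the design suggests that.

She could conclude that a lower baseline index is associated, in a graded way, with more mucositis of grade 1 or above in patients like these starting almonertinib, with about 25 percentage points between the extreme quartiles. She should also report an estimate adjusted for age, sex, stage, centre and organ function, leaving out albumin and lymphocytes because they define the index. This supports the index as a risk marker, without establishing that nutritional support would prevent mucositis.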